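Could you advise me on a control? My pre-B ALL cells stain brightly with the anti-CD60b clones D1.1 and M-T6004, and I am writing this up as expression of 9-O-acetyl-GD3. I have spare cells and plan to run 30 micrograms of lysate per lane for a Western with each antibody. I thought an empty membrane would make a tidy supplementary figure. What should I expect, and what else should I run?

Expect numerous bands with both clones. They bind sugars that proteins may also display, and enough protein-bound 9-O-acetyl sialic acid survives electrophoresis and transfer to be detected. Look near 100 kDa, where the signal is attributed to sialylated nucleolin, and near 75 kDa, although these sizes are not established across many lines. Your bright staining therefore cannot be credited entirely to ganglioside.

I would proceed in this order.

1. Prepare lysate in 1% Triton X-100, pH 7.4. Probe neighboring strips with each clone, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid.
2. Capture O-acetylated material on Cancer antennarius lectin with 50 mM calcium chloride, eluting with 200 mM citrate. Compare input, flow-through and eluate, expecting only a few bands to be retained.
3. Immunoprecipitate nucleolin and blot with both clones, since the assignment is direct only for M-T6004.
4. Expose replicate strips to active 9-O-acetylesterase, inactive enzyme or buffer. Test the probe and antibodies separately, because the antibodies' O-acetyl dependence on proteins remains unproven.

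For your ganglioside claim, obtain mass spectra of lipids extracted without alkali.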